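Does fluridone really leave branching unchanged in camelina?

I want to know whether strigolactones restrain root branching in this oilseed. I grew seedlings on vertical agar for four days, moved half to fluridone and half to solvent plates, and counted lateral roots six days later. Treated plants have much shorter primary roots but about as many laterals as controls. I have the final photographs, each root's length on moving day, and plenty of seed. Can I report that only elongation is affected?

Best answer: Not yet, because equal totals can conceal two opposite changes. In Arabidopsis, transfer to fluridone increases lateral number on the root already present, apparently through a brief rise in auxin, and sharply reduces it on root grown afterwards. Counting only new growth would miss the increase too. Camelina may differ in dose, timing or response, so check it as follows.

1. Split each root where its tip was at transfer. On your photographs, approximate this by measuring the starting length down from the root–shoot junction. In the repeat, mark the tips and photograph daily.
2. Count emerged laterals on each side of that boundary, ideally at three to four days, since day six blends the early response with later carotenoid deficiency. Report counts and lengths against the matching control segment. This comparison matters most, because a shorter root cannot arithmetically produce extra laterals on the older segment.
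3. For overall density, divide emerged laterals by the distance from the junction to the youngest emerged lateral. Stage primordia if you need to distinguish extra initiation from earlier emergence.
4. Test your strigolactone idea by adding back GR24 and treating any available mutants with fluridone. Do likewise for abscisic acid, which the drug also depletes. Neither appears to be the main cause in Arabidopsis.
5. Measure auxin during the first day in roots alone, as shoots could dilute the signal. Auxin mutants can help, though their resistance is established mainly for elongation.
6. Confirm that another phytoene desaturase inhibitor, such as norflurazon, gives the same pattern.
7. Try adding about 20 µM retinal, which can reverse both branching changes in Arabidopsis. Read any elongation rescue by day two, before it fades. Whether fluridone actually works by depleting retinal is unproven.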